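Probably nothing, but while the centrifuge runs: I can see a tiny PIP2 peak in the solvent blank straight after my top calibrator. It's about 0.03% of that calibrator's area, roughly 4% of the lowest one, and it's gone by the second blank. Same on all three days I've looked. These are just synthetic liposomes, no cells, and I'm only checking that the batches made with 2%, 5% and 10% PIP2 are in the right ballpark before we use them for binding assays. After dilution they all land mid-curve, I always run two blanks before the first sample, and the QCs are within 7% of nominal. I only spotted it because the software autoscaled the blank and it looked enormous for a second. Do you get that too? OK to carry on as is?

Yes, carry on as is. A trace of carryover after the top calibrator is common with PIP2, which readily sticks to injector and column surfaces. Yours is 4% of the lowest calibrator, comfortably inside the usual bioanalytical limit of 20%, and it has cleared before any sample goes in. With samples landing mid-curve and QCs within 7%, it won't affect your ability to tell 2%, 5% and 10% batches apart.

Keep your two blanks and go ahead with the binding assays.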